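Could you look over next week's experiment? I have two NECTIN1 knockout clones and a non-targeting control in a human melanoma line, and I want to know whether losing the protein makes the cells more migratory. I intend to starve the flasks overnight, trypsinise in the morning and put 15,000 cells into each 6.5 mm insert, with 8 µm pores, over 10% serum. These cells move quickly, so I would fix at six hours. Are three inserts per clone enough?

Three inserts are reasonable if you repeat on separate days, but first move the starvation onto the insert and seed more cells. Trypsinisation dismantles the junctions through which NECTIN1 would restrain movement. Scattered, freshly detached controls can cross as readily as knockouts, and replication cannot recover that lost difference.

Wash away serum and seed 40,000 cells per insert in 200 µL of serum-free medium. Omit insulin and IGF1, which can suppress junction formation. Put 600 µL of the same medium underneath and wait 12 hours. Then lift each insert gently into 10% serum, keeping the top serum-free, and fix six hours later. Divide each clone's count by that day's control count.

Fix spares at transfer to count early crossing and to stain for α-catenin. Controls should be healthy, with staining along shared borders. If they are not, adjust density or settling time before believing a negative result.

To test whether contacts explain a difference, include sparse and freshly seeded inserts of each genotype, equally starved. Those controls should approach the knockouts.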